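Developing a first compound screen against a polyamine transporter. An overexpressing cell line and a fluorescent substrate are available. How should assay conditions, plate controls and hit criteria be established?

Build the assay around initial uptake rates, because a plateaued signal hides inhibitors. In black, clear-bottom plates at about 80% confluence, test 0.1 to 10 µM substrate over 5 to 60 minutes in overexpressing and parental cells. Choose a concentration at or below the apparent Km and a time within the linear range. Use HEPES-buffered HBSS, and heat-inactivate any serum to limit polyamine oxidation.

Start with compounds at 10 µM, a 15 to 30 minute preincubation, and matched DMSO at 0.5% or less. Wash cold and read with a nuclear stain for cell number. Imaging handles toxicity and precipitates better, while a plate reader is faster.

On each 384-well plate, distribute at least 16 vehicle wells and 16 with a blocker, plus parental and no-probe wells. Test the blocker in your own line first, since the usual inhibitor, benzyl viologen, can spare uptake driven by overexpressed ATP13A4. For that transporter, try the competing substrate methylglyoxal bis(guanylhydrazone), or MGBG (10 µM, 30-minute pretreatment). For others, 100-fold excess unlabeled polyamine is also an option. Both competitors can harm overexpressers, so check viability. Aim for Z′ of at least 0.5 and vehicle CV below 10 to 15% across three days. Resting freshly seeded plates at room temperature for 30 minutes reduces edge effects.

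Pilot about 1,000 compounds in duplicate. Reasonable hits show at least 50% inhibition, fall three robust standard deviations below vehicle, and retain 80% of cells. Confirm with dose responses from fresh powder, a cell-free quenching test and radiolabeled uptake. Counterscreen with LysoTracker too, since lysosomotropic amines can reduce probe accumulation without touching your transporter.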